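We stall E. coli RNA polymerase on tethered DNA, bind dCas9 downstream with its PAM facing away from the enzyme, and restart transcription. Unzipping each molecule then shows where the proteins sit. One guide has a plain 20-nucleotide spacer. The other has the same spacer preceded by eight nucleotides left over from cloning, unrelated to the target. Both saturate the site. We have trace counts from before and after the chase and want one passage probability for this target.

Start from the collision. Polymerase arriving PAM-distally rezips the DNA bubble, displacing the guide from its 5′ end. An unpaired tail probably helps this peeling start, so expect more read-through despite saturation. The two guides therefore need separate probabilities. Evidence for this is limited, so measure the difference. An extension that pairs with the displaced strand would instead strengthen the block.

For each chamber, let B, A, C and N be the initial fractions carrying both proteins, polymerase only, dCas9 only and neither. Measure spontaneous loss of polymerase (r) and of dCas9 with each guide (d).

Polymerases that stay bound but never restart make up U, the fraction remaining over 60 base pairs upstream of the target. The restart probability is thus c = 1 − U/[(A + B)(1 − r)]. A polymerase either moves or falls off with probability q = c(1 − r) + r.

The final fraction F, bare or with polymerase downstream, includes N + Aq + Cd + Bqd without any collision. Subtract these and divide by the fraction that collided:

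Read-through = (F − N − Aq − Cd − Bqd)/[Bc(1 − r)(1 − d)].

Report the plain guide's value as the target's baseline.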